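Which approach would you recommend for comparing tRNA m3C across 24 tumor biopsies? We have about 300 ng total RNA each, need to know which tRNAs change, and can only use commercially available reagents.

I'd use hydrazine and aniline cleavage sequencing, known as HAC-seq. Under high salt conditions, hydrazine reacts preferentially with m3C and aniline then breaks the RNA there, identifying both the tRNA and the position. The chemicals and library reagents are all commercially available, although you will need a fume hood.

Input is the main risk, since 300 ng is tight once you include controls. Pilot the whole workflow on cell line RNA at matching input, aiming for about 150 ng treated and 75 ng untreated per biopsy, with the rest in reserve. Skip tRNA purification and precipitate with glycogen to limit losses. Start with 10% hydrazine in 3 M NaCl for four hours on ice, followed by aniline cleavage, end repair and a low-input small RNA kit, ideally with UMIs.

Score cleavage as a fraction of coverage at each site, using the untreated library to correct for background breaks. The pilot should show reproducible signal at position 32 of serine, threonine and certain arginine tRNAs. Treat the scores as relative levels, and expect some nearly identical tRNAs to remain grouped. For the biopsies, aim for 5 to 10 million reads per library, balance your comparison groups across batches, and include a common reference RNA in each.

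If the pilot libraries are too sparse, switch to misincorporation sequencing with a commercial readthrough enzyme such as Induro or ProtoScript II. Although an MMLV derivative, ProtoScript II reads through m3C and leaves frequent mismatches, mostly C to T. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C, and check the same known sites at your input. Barcoding and pooling before reverse transcription helps with low input, and you get abundance too, though mismatches are less chemically specific. Without an AlkB demethylase control, treat new sites as candidates.

Get tumor content estimates before starting, because differences in stromal or immune cells can look like changes in tumor methylation.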